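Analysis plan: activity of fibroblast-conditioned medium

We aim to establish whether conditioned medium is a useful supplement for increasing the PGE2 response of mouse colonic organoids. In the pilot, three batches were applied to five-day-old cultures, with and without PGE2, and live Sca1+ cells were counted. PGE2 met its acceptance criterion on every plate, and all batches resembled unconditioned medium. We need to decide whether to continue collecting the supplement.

The decision will await an early retest. Mouse small intestinal organoids lose their spontaneous YAP activity after about three days, so an enhancer effective on Day 1 can appear inert by Day 3. PGE2 remains effective, so our acceptance criterion cannot detect this failure.

Because this is unestablished for colon or conditioned medium, we will track nuclear YAP daily and start treatment before it drops. Early and late arms will have equal exposures and their own controls. Within each, enhancement will be calculated per replicate as (combination − PGE2) − (supplement − control medium).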